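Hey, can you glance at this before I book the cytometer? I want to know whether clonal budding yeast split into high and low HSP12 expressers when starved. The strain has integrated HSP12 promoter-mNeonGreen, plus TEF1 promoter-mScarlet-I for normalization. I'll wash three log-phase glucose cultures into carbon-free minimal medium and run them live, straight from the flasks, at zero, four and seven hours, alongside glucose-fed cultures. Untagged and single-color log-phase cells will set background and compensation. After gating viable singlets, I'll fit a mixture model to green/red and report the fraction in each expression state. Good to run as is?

What could give two peaks besides two expression states? Dead cells and clumps could, but you gate those out. Plasmid copy number is no issue with an integrated reporter. Is fluorophore maturation a problem? Four hours should be ample for both proteins.

How much signal will there be? Perhaps not much. Abrupt removal of all carbon sharply suppresses translation. The HSP12 promoter may switch on while little new mNeonGreen gets made. So other changes in brightness could matter a lot.

What else changes in these cells? Their cytosol acidifies. Without glucose, proton pumping falls, and in acidic minimal medium the internal pH can drop from above 7 to around 6 or lower. That is near the range where mNeonGreen dims. Will red cancel it? I can't count on that, because the two proteins respond differently to acid. Viable cells that differ in pH could then differ in ratio with equal amounts of reporter. Running them straight from the flask preserves that difference.

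Does the background stay put? I wouldn't assume so. Green autofluorescence comes largely from flavins and shifts with metabolic state. Log-phase controls can't show what starved cells contribute. If the culture splits metabolically, both background and pH could split with it. A mixture model would label that as HSP12 expression, and all three cultures could agree.

So is it ready? Not quite. I can't say a false split will occur, but this design couldn't distinguish one from a real split. I'd make two additions before booking. Starve the untagged and single-color controls alongside, and use them at each time point. Also read an aliquot of each sample after equilibrating its internal pH in neutral buffer with ionophores. Report expression fractions only if the two groups persist there, with the high group clearly above starved background.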